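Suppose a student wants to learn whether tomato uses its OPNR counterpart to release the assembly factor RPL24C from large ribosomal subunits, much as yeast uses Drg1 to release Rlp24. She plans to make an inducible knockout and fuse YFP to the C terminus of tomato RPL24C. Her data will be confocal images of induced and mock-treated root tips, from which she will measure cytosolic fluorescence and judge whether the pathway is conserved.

**1. What is the usual way to read such images, and where is its flaw?**

One normally takes a cytosolic rise as retention and its absence as normal release. The second inference can be wrong. In Arabidopsis root meristems, RPL24C-YFP has a bright cytosolic baseline that weakens after OPNR complex knockout, while the native protein collects in cytosolic 60S fractions from knockout callus. The weakening is known for one fusion at three days after induction. It is not established for tomato, so she should check for it.

**2. How should she decide whether to keep her fusion?**

She should verify the knockout, for example through loss of a fluorescent tag on the target, and image several induced and age-matched mock roots with matching settings. After subtracting background, she should compare the cytosolic change with the spread among controls. A fusion that begins mainly nuclear and increases in the cytosol can stay. Any other pattern calls for a new reporter. This tests only whether the fusion responds. It cannot tell whether a bright baseline is hiding retention or the tag is upsetting recycling.

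**3. What should she do if the fusion fails?**

Her first choice should be the tomato counterpart of YFP-NOG1-1, with BUD20-YFP as another option. Both gain cytosolic signal in the Arabidopsis knockouts, but each new fusion needs the same test. The Arabidopsis schedule gives her a starting point: treat five-day-old seedlings with 5 µM β-estradiol and image three days afterwards.

These reporters speak only indirectly about RPL24C, so she should also examine the native protein. Again borrowing Arabidopsis conditions, she can extract callus without detergent on day six after induction, fractionate it on 15% to 60% sucrose, and analyse the 60S fractions by mass spectrometry. More RPL24C than in wild type, after normalization to total signal, shows increased co-sedimentation and supports retention. She should examine those fractions before rejecting a block, and validate her tag before claiming that tomato differs from yeast.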